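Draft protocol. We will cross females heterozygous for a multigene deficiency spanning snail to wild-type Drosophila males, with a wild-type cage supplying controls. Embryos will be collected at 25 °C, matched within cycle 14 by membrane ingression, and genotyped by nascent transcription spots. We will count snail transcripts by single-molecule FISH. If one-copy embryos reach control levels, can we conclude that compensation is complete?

Comments. Unequal age is the obvious worry, but matching membrane ingression handles that. Less obviously, the tool that removes one thing removes much else. Whenever an alteration reaches beyond its target, the target gets credit for all the consequences. Some mutants of the protein ATG2A, meant to stop lipid transfer, also hold membranes together poorly, so their failure overstates the case for transfer.

Your target is the embryo's second snail copy, but its mother is also short of many genes, which probably alters her eggs. Although snail is transcribed zygotically, a deficiency mother can raise its expression enough to make recovery of about half the lost output look complete. Equal counts would therefore be provisional. Please amend the draft:

1. Cross deficiency fathers to mothers of the control genotype, and take the main estimate from these embryos.
2. Run your original cross alongside.
3. For each direction, divide the one-copy mean by the two-copy mean to get R. The fraction recovered is 2R − 1.
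4. Bootstrap embryos for intervals. If the directions disagree, report both and rely on the paternal deficiency.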